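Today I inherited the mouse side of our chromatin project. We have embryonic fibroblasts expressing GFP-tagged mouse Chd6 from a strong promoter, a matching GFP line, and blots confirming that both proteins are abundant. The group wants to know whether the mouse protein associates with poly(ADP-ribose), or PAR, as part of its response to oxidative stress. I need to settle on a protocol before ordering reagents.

Ordinarily I would add peroxide, immunoprecipitate the fusion and probe for PAR, but that assumes my bait leaves PAR production alone. In human cells, surplus CHD6 removes much of the response even under PARG inhibition, probably by altering antioxidant defenses. A real binder could therefore come down empty.

I don't know whether mouse cells behave likewise. I will give both lines 5 µM PARG inhibitor, with or without 1 mM peroxide, for an hour and compare PAR in whole lysates. Normal induction would let me keep the immunoprecipitation.

Otherwise, I will provide the polymer on streptavidin beads, loaded with 50 µL of 10 µM biotin-PAR, quenched with biotin and washed. Unstressed cells will do, lysed with protease, PARP and PARG inhibitors. Each 5 µL of packed beads gets 2 mg of extract for two hours at 4°C, followed by washing, hot SDS elution and a GFP blot alongside the input.

Biotin-only beads and the GFP line will reveal stickiness. I can interpret a negative only if GFP-CHD4 is captured in parallel, and claiming direct binding would take purified protein.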